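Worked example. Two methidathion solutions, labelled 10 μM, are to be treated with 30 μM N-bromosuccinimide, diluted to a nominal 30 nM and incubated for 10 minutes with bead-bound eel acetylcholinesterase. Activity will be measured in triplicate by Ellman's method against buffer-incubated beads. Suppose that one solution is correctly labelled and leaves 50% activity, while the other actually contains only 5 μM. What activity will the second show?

Methidathion is a weak inhibitor until N-bromosuccinimide converts its P=S group to the oxon, which phosphorylates the enzyme essentially irreversibly over this interval. With oxon in excess over active sites, as is usual at assay-level enzyme loadings, remaining activity follows exp(−kCt). Halving the concentration therefore halves the exponent.

This relies on similar fractional conversion in both solutions. The oxidant is present at three equivalents in one and six in the other. Methidathion has the readily oxidised thiono sulfur on which this activation depends, so both amounts should convert most of it. Side reactions could consume some oxidant, but even if the stronger solution reached only 80% conversion and the weaker one 100%, the prediction would move only to about 65%.

Leftover oxidant could also attack the enzyme, notably at tryptophan, and buffer-incubated beads would not correct for that. However, the roughly 333-fold dilution leaves at most 90 nM, even if none has been consumed. That is well below the micromolar or higher levels normally used to modify proteins, and the remainder is shared among all the reactive groups on the protein and beads. It is unlikely to contribute appreciably, as an oxidant-only blank could confirm.

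The correctly labelled solution gives kCt = ln 2 = 0.693 at 30 nM. The second supplies 15 nM, giving an exponent of 0.347. It should therefore show about 71% of control activity, or 29% inhibition.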